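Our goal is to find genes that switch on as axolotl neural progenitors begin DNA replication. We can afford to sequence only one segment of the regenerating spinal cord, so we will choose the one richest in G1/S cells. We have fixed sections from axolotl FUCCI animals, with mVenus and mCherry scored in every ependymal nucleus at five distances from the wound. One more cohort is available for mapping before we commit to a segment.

Two-color nuclei arise when mCherry appears at G1/S, and again when mVenus returns at G2/M. Ranking by color could therefore select a segment full of cells nearing division.

The mapping cohort will receive EdU until fixation, for longer than G2 plus M (about 9 hours), stopping before labeled daughters reach G1/S. Labeled double-positive nuclei will count as G2/M. Unlabeled ones, which have not yet replicated, will count as G1/S, and their fraction of all nuclei will rank the segments. Because laboratories report mixed results, we will first check the color order by live tracking.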